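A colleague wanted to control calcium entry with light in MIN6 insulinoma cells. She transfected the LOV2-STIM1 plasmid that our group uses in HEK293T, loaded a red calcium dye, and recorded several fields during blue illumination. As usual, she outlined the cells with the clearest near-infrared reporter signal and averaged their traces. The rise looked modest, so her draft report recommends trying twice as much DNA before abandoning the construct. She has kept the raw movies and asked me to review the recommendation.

I would hold off on doubling the DNA, because she may have selected her weakest responders. This actuator depends on the cell's own Orai channels, and in a β-cell line its effect can shrink as expression rises. Nearly uniform success in HEK293T gives no warning of this. I recommend the following revision.

1. Reopen the movies and outline cells at every reporter level, keeping the barely positive ones and those with flat traces. This matters most and needs no new experiment.
2. Take F0 from frames preceding any blue light. Keep the red dye, since the ultraviolet excitation used for Fura-2 can activate LOV2.
3. Calculate (F − F0)/F0 for each cell at one fixed time, starting near 100 seconds and adjusting to the time courses.
4. Plot this against reporter brightness, inspect the shape, and run a two-sided correlation test.
5. Plot resting signal against brightness too, because a raised F0 reduces the normalized response. Dye loading also affects F0, so check leak separately by scoring nuclear NFAT in cells fixed in darkness.
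6. Compare the actuator alone with actuator plus human Orai1 on one transcript. A Drosophila actuator with Drosophila Orai is a faster alternative, read near 15 seconds. Do not mix species, and keep the fly pair's dose modest because its dark activity grows with expression.
7. If the original slope is negative, adopt co-expression or reduce the DNA. Supplying the matching channel should make responses largely independent of expression, so look for recovery in bright cells without demanding an upward slope. If she intends to study native Orai, she should only titrate the actuator.

The evidence for the decline comes from a single line, HIT-T15, and its cause is unsettled. Her own plot will show whether MIN6 shares it, and the report should wait for that plot.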